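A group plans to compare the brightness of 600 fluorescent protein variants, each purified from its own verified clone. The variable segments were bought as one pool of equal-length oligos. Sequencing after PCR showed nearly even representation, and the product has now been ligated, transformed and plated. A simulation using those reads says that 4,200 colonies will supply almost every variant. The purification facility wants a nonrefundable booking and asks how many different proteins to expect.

**Should they book 600 purifications?**

Not yet. Cloning can severely skew balanced pools, so the simulation is a best case. Evidence is limited, but they should allow for recovering only half.

**What should determine the booking?**

They should sequence plasmids scraped from far more than 4,200 colonies, reserving other plates for picking. Summing 1 − (1 − u·p·q)^4200 across designs gives the expected protein count. Here p is plate frequency, while pilot clones supply u, the pure, readable fraction, and q, the perfect fraction.

**Could extra picking cover a shortfall?**

It would barely help with depleted variants, which need recloning or resynthesis.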